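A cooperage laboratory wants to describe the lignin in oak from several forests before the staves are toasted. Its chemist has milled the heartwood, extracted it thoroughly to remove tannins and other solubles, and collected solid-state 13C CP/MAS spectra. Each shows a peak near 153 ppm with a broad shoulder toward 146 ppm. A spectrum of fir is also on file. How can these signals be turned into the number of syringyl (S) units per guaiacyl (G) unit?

Begin with the carbons responsible. Each S unit contributes carbons 3 and 5 near 153 ppm. Each G unit contributes carbons 3 and 4, represented by peaks near 148.5 and 146.5 ppm. If both units cross-polarize equally, with response k per carbon, their areas are:

A(153) = 2k × S

A(148.5) + A(146.5) = 2k × G

Dividing cancels 2k, leaving S/G = A(153) / [A(148.5) + A(146.5)].

Equal response is reasonable at a 50 MHz carbon frequency, with spinning near 7 kHz and a 2 ms ramped contact. At higher fields or speeds, verify it or use multiCP.

The overlapping areas must now be separated. Scaling fir to the 148 ppm shoulder and subtracting gives:

remainder = oak S + (oak G − scaled fir G)

The remainder equals S only if the two G profiles match. Softwood G has a shoulder near 153 ppm that hardwood G probably does not share, making the bracket negative just where S lies. Rankings largely survive, but ratios fall by about half and their range shrinks.

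The areas should therefore come from the oak spectra themselves. Since overlapping peaks can trade area freely, the fit needs constraints:

1. Model the three peaks and any overlapping neighbors as pseudo-Voigt lines, initially 90% Gaussian. Take positions and widths from two-dimensional carbon spectra of 13C-enriched wood if available.
2. Refine one representative spectrum, limiting shifts to about 0.1 ppm and keeping width and shape changes small.
3. Freeze those parameters, fit only amplitudes in every sample, and calculate the ratio.
4. Repeat everything about seven times, varying the starting Gaussian fraction from 90% to 10%. Report the mean and standard deviation. A spread around 0.1–0.2 is normal and describes fitting sensitivity alone.

Support comes mainly from poplar, and laboratories' findings are mixed. For oak, examine residuals at both extremes and compare several samples with HSQC, remembering that it too is semi-quantitative.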